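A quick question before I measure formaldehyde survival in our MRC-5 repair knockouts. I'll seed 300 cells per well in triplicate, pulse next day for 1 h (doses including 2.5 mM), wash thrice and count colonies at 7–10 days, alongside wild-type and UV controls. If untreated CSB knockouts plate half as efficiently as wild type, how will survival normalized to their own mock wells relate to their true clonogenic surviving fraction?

On the face of it, the plating difference cancels. Surviving fraction is the plating efficiency after treatment divided by that of the same line untreated. Say wild type gives 120 colonies from 300 cells and the knockout gives 60. A dose that spares a quarter of the clonogenic cells leaves 30 and 15, and both read as 25%.

What could undo that? The twofold handicap would have to differ between mock and treated wells for some reason other than formaldehyde killing. Crowding could do it, if mock colonies merged and were undercounted, or if cells depended heavily on their neighbours to grow. But 300 cells in a standard six-well dish is sparse, and mock and treated wells start at the same density, attach before the pulse and get the same washes. Whatever stops half the knockouts from founding colonies applies to both. Any extra loss because they can't cope with formaldehyde damage is the sensitivity you want to measure.

Having half as many colonies does raise the relative counting error by roughly 1.4-fold. In my example, 10% survival would leave about 18 knockout colonies across the triplicate, so strongly killing doses will have wider error bars, but that doesn't push the estimate systematically up or down.

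The simple reading holds. Survival normalized to the knockouts' own mock wells estimates their true clonogenic surviving fraction, and you can compare it directly with wild type without any further twofold correction.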